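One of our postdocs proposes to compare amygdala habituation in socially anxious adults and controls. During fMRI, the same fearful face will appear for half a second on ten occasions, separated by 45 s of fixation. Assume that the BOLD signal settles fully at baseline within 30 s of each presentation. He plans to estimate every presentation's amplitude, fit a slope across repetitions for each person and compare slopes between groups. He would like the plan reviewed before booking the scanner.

A decline in BOLD can mislead when brief stimuli come close together in a long block. In a linear model, later responses then sit on the summed undershoots of earlier ones, and groups with different undershoots show different declines without any habituation.

Here the faces are 45 s apart, and the signal has settled by 30 s. Each undershoot is over before the next face appears, so nothing carries forward to accumulate. Even a large group difference in undershoot depth could not produce different slopes by that route.

His analysis therefore suits the question. He should model each presentation with its own regressor, include the usual motion and drift terms, and extract amplitudes from an independently defined amygdala region. He can then regress amplitude on repetition number within each participant and report the group difference in slope with its confidence interval. Showing the first response as well lets readers see whether the groups began at similar levels.

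Matching participants on undershoot would add nothing here. I recommend approving the plan and booking the scanner.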